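When is a biological switch really off? Yeast researchers can shut down an added gene by feeding the cells glucose. Yet when the gene encodes a powerful enzyme, the cells may still struggle to grow. A trickle of production probably continues, and a few enzyme molecules go a long way.

Protein engineers meet something similar after rebuilding a plant hormone receptor to obey a synthetic chemical. Enough of the original hormone still triggers it weakly, probably because the binding pocket hasn't wholly lost its old fit. Potency in one case, and dose in the other, make a small remainder visible.

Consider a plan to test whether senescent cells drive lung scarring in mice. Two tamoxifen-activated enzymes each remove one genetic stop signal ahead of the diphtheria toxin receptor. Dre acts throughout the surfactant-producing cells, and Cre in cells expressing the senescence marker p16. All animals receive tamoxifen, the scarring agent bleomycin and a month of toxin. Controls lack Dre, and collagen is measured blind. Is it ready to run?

The design leaves a large population with only one layer of protection against a potent, repeated treatment. Under those conditions, even slight failure can add up.

The remaining stop corresponds to the glucose switch, and toxin supplies the potency. Ordinary surfactant-producing cells might die in the experimental animals while surviving in controls, and the added scarring could mask a useful therapy. The equivalent liver design can produce fibrosis without Cre, probably through a leaky stop. Whether lungs do so needs testing.

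One change should come first. If there is room for a single control, use littermates with the broad Dre driver and the receptor gene, but no Cre, and give them both tamoxifen and toxin. Try the full course in such mice without bleomycin, with and without toxin. Extra cell death or collagen in the toxin group would reveal the background against which any benefit must be judged.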